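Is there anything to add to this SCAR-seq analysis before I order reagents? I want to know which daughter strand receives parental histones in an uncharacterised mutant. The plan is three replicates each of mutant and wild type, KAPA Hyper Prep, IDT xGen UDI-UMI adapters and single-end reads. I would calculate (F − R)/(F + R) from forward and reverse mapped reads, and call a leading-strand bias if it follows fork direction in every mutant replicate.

Add a sample whose answer you already know. In the workflow you describe, libraries with those adapters appear to report the complement of the nascent strand. That would reverse your score and exchange leading for lagging, while your replicates still agreed and your wild type still looked symmetric.

Use H4K20me2 from MCM2-2A mouse embryonic stem cells, which strongly favours the leading strand. Prepare and process it like everything else, with no sign correction. It should score negative left of initiation zones and positive to their right. If you get the mirror image, first try multiplying by −1, once, for the control and the samples handled with it. Check that the control comes out correctly at the end of the pipeline.

You might ask why adapters would do this. They are only a possible cause, and the sign could instead come from which read is counted, which strand is recovered or how the software labels strands. You don't need to resolve that, because the control passes through all those steps. Include it in your first batch and let it choose the sign.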